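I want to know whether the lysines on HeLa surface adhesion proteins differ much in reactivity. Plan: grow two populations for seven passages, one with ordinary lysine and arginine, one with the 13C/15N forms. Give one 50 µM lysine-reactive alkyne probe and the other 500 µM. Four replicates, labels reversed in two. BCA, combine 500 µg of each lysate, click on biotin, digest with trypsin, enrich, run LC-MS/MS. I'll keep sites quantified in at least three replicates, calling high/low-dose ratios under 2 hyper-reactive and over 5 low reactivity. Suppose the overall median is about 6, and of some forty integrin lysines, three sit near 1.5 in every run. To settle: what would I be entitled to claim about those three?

Let's draw labelling as a curve that rises with dose and then levels off. A slow lysine stays on the straight part, so ten times the probe gives nearly ten times the signal. A fast one approaches its plateau at 50 µM and gives a ratio near 1. With simple pseudo-first-order kinetics, our median of 6 means roughly 12% labelling at the low dose, while 1.5 means roughly two thirds. That is about an eightfold difference in apparent rate.

Could the isotopes or mixing manufacture that? We would need a fourfold error to turn 6 into 1.5. BCA and pipetting errors are more like 10 to 20%, and they shift every site together. Seven passages should give near-complete incorporation, and residual light label, arginine-to-proline conversion or an interfering peak would act differently when we reverse the labels. Our three stay put in both orientations, so we can dismiss those explanations.

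Could the high dose instead reduce integrin recovery? That would pull down the other lysines on the same subunit, so we have a built-in comparison. More locally, tagging a neighbouring lysine at high dose could divert signal into a different peptide. It would have to remove about three quarters of the signal, which is unlikely as a general explanation, though we can check whether these peptides contain or depend on cleavage at another lysine.

We are entitled to call the three reproducibly hyper-reactive towards this probe under these conditions, approaching saturation at 50 µM while typical sites do not. If the other integrin sites sit near the median, integrin lysines do differ substantially in reactivity. The claim applies to the molecules the probe can reach. It does not establish a lowered pKa or a role in adhesion, which would need separate experiments.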